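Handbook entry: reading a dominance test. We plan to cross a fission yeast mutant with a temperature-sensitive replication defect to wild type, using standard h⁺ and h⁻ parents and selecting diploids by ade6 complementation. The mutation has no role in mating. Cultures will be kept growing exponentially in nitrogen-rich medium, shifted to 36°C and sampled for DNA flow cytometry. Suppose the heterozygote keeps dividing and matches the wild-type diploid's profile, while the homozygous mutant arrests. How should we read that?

1. Check the growth conditions. On nitrogen starvation, ade6 diploids can include cells that mate or fail to express both mating types, which may blur meiotic DNA profiles. These cultures grow vegetatively throughout, so the ordinary diploids are suitable.
2. Gate out clumps as usual, because cells stuck together inflate apparent DNA content.
3. Compare all three genotypes at matching times. The homozygote's arrest shows that the temperature shift worked, and the heterozygote shows that one wild-type copy suffices.
4. Record the mutation as recessive for this growth defect.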